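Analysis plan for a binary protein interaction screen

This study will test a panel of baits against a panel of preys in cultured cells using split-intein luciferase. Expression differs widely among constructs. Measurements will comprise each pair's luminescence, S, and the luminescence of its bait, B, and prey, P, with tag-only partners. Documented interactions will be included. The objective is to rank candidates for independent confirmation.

Candidates will be scored against an empirically fitted background. The ratio S/(B × P) will serve only as a comparator, because background can increase less than proportionally with B × P. Division then replaces a bias toward abundant proteins with a bias toward scarce ones.

The essential design requirement is approximately 80 presumed non-interacting pairs, covering the candidates' range of B × P and measured in the same experiment as all other wells. Additional negatives will be set aside for validation.

The model log₁₀ S = α + β·log₁₀(B × P) will be fitted exclusively to calibration negatives, with both coefficients estimated. Pairs will be ranked by descending residual, log₁₀ S − α − β·log₁₀(B × P). Hits must exceed the 95th percentile of negative residuals, and extrapolated scores will be flagged.

Because support for this approach is limited to one assay configuration, validation residuals will be inspected for trend and curvature. Raw, ratio and residual scores will be compared by ROC area, using documented interactions and validation negatives. Low scores will not be reported as proof of non-interaction.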